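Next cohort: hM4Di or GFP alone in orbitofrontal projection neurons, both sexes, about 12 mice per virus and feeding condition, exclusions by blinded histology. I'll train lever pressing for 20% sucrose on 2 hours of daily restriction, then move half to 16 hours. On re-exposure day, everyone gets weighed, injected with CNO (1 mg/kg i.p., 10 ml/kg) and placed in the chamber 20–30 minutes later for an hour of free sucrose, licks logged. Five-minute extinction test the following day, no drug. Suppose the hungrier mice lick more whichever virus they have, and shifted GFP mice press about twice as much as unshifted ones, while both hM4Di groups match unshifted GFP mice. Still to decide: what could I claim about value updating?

If this experiment produced a false conclusion, one suspect would be CNO itself, since conversion to clozapine can affect behaviour without hM4Di. However, the GFP mice receive the same dose and still show the increase in pressing. An off-target action would have to abolish that increase only in hM4Di mice while sparing their hunger-driven licking. That is implausible at 1 mg/kg, and the design already controls for the drug.

Another possibility is that hunger at test drives pressing directly, without any learning during re-exposure. There is no group without re-exposure to show this separately, but shifted hM4Di mice are equally hungry and drug-free at test, and their pressing does not rise. Lingering inhibition would have to persist for a day, well beyond the usual hours of action. General suppression or a learned aversion to sucrose should also lower pressing in unshifted hM4Di mice, which match their GFP counterparts.

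The step that the controls cannot see is exactly when inhibition matters. CNO will probably still be acting after the hour of drinking, so a new value might never be encoded, or might be encoded and then poorly consolidated. A memory retrievable only under inhibition is also conceivable, although it would require almost complete failure of transfer to the drug-free state. These possibilities limit the mechanistic detail, but leave the main inference intact.

Provided that the virus-by-feeding interaction supports the pattern, the defensible claim is that activity in orbitofrontal projection neurons during or shortly after re-exposure is required for a hunger-induced increase in sucrose value to guide later lever pressing. Preserved licking indicates that the mice still respond to hunger and to the sucrose itself, so impaired value updating is the likeliest reading. The claim should be confined to an upward shift in value, without extending it to devaluation, retrieval or a particular projection target.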